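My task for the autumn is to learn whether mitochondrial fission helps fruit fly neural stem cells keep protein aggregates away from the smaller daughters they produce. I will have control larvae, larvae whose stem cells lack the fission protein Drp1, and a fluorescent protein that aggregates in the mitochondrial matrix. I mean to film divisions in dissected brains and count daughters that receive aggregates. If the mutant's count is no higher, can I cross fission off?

I cannot cross it off on that count alone. In BY4741 yeast expressing the matrix reporter mitoFluc, deleting the Drp1 counterpart DNM1 leaves aggregates mainly in mitochondrial nets and lowers their inheritance by buds. Deleting the fusion gene FZO1 as well keeps mitochondria tubular and raises inheritance above wild type. This isn't established for flies, but if it carries over, my mutant could look reassuring and mislead me.

I will start by imaging a mitochondrial marker with the reporter in both genotypes, noting shape, aggregate position and inheritance. If the mutant's mitochondria stay tubular, I will use it as planned.

If they form nets, especially with normal or better retention, I will hold off on any conclusion about fission. The first thing to try is also removing Marf, the Fzo1 counterpart in these cells, and checking that this gives tubules. To examine clustering, I can film aggregates merging and try removing the inner membrane fusion protein Opa1 along with Drp1.

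For each genotype, I will divide the number of small daughters receiving any aggregate by all small daughters scored. I will then compare stem cells with equal aggregate counts, since inheritance rises with number in the yeast. The single mutant will appear beside any double mutant, whose result I will attribute to losing fission and fusion together.

My benchmate asks, "What actually makes the two yeast mutants differ, and does your plan hang on that?"

The cause is unresolved. Nets may collect aggregates and conceal a defect, or deleting the fusion gene may itself weaken retention. My plan holds either way, because I check shape directly and never blame a double mutant's defect on fission alone. I will cross in the mitochondrial marker first.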